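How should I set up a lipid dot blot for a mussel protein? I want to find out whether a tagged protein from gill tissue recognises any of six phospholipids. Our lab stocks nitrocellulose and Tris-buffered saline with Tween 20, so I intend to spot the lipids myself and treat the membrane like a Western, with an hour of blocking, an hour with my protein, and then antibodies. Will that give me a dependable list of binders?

Your best bet is to put the dried membrane straight into blocking buffer that already contains your protein. On hand-spotted PVDF in PBS with Tween, blocking first can leave real spots faint, erratic or missing. A single 1.5-hour combined step gives clearer, more repeatable signals, although the longer incubation may account for some of that. You have a different membrane and buffer, so build a check into your first run.

1. Spot 0.5–1 µL of each lipid on replicate strips in a volatile solvent that your membrane tolerates. Use tenfold dilutions from 10 to 0.01 mg/mL, and dry for 30–60 minutes.
2. Include a solvent spot and nonbinding lipids, plus strips for a known binding pair and an unrelated protein with your tag.
3. Make fresh 3% BSA in your saline with 0.1% Tween 20. Mix protein into a portion at 1–5 µg/mL.
4. Put one set of dry strips directly into the protein mixture. Block the other set first, and then give it the same mixture. Rock both with protein for 1.5 hours at room temperature, so that binding times are equal.
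5. Wash four times for 10 minutes each in saline with Tween.
6. Apply primary and then HRP-conjugated secondary antibody, each in blocking buffer for an hour at room temperature, repeating the washes after each.
7. Image both sets by chemiluminescence in one unsaturated exposure.

To strengthen weak spots, raise the lipid concentration. Bench experience suggests that bigger spots add little and that extra protein risks background.

Keep pre-blocking only if it gives at least as much signal or the combined step lights up your negative controls. Otherwise, adopt the combined step, and do not strike any lipid off because of a blank pre-blocked strip. Either format can give false positives, so confirm each new binder by liposome sedimentation or microscale thermophoresis before it goes on your list.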